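An input can look unnecessary when the preparation already has a supply of it. I've just read two examples.

Calcium shuts down the human channel TRPM2, and an ordinary calcium-free rinse doesn't revive it. The inactive channel probably grips even the traces left behind. Only with more powerful calcium buffering does some activity return, so the rinse wasn't a true zero.

A truncated DNA-unwinding enzyme, meanwhile, can run without added ATP after overnight dialysis. It probably retains nucleotide from the cells that made it, so the check is to dialyse further and retest with and without ATP.

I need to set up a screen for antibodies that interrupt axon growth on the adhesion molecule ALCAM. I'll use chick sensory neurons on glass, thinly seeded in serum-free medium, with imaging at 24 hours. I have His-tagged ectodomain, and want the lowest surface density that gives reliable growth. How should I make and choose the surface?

My assay assumes that the only support comes from me. But the cells apparently shed proteins that stick to glass, which would be my residual calcium or stowaway nucleotide. Growth could then persist at any ALCAM dose, and a good blocking antibody would score as a failure. Since results elsewhere are mixed, I'll first see how much grows on plain glass.

More rinsing won't help if the cells keep shedding. I'll use gold-dot arrays with polyethylene glycol (PEG) sealing the glass between the dots. After adding nickel-NTA linkers, I'll bind ALCAM by a membrane-proximal tag, at 1 µg/mL overnight at 4°C, and wash five times for 15 minutes. I'll try spacings from 30 to 140 nm and choose the widest that gives dependable attachment and axons. The screen can start once PEG-only glass stays clear of cells for the full 24 hours.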